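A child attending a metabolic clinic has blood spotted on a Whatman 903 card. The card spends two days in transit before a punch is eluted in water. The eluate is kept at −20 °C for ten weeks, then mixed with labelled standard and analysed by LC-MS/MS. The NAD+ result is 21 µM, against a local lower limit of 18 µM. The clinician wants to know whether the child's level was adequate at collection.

The reading arises in stages. Blood starts at concentration C, the card retains a fraction r, and extraction recovers a fraction e that the standard does not correct. Storage then multiplies the eluate's NAD+ by f, giving M ≈ C × r × e × f.

Treating M as a minimum requires r × e × f ≤ 1. But f can reach two to nearly three in frozen water from untreated cards, probably because enzymes outlast drying. If we suppose r × e = 0.6, then 21 µM implies C = 35 µM when f = 1, but 14 µM when f = 2.5. Deficiency remains possible.

Since f is variable, and poorly known in deficient patients, we must hold it near one in a new sample. Use a guanidinium-coated card, chilled and extracted promptly to protect r. Elute with aqueous labelled standard, then measure directly or add two volumes of acetonitrile before freezing.

Verify each storage stage separately, at real durations and with low and normal donors, requiring 100 × stored / initial to be 85–115%. Paired, immediately extracted blood then tests the overall product.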